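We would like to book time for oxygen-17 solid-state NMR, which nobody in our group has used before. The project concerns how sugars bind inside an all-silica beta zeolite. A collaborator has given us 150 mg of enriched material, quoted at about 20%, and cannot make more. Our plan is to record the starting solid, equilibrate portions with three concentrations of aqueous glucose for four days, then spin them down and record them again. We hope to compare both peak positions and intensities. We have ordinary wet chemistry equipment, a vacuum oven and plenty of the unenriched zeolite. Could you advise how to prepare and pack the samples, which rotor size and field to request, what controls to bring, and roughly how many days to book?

Please test the soaking step before committing your enriched material. Even hydrophobic, all-silica zeolites can exchange framework oxygen with liquid water within hours at room temperature, as Si-O-Si bonds break and re-form. Four days in ordinary glucose solution could remove a substantial part of your label and make intensity changes look like binding, with no warning from diffraction or 29Si NMR. The extent for beta is uncertain, so measure it.

First use unenriched beta to find the shortest time that gives constant glucose uptake, which may be only hours. Also slurry 50 mg with 50 µL of 17O water, using your planned contact time and agitation, dry it under vacuum and compare its framework signal per milligram with your enriched solid. If exchange is appreciable, make your solutions in water matched to the solid's roughly 20% enrichment. About 100 µL per portion is workable, but check for glucose depletion. Otherwise, use brief contact with ordinary water, shake gently instead of stirring and rely mainly on peak positions.

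- Allocate 25 mg each to the starting solid, a water-only control and the three concentrations, leaving 25 mg dry in reserve.
- Request 3.2 mm zirconia rotors and 14.1 T or higher, ideally 18.8 T, which narrows the quadrupolar lines. Spin dry powders at 15 to 20 kHz and damp samples at about 10 kHz, subject to the facility's limits.
- Centrifuge without rinsing, pack evenly into sealed inserts or rotors with sealing caps, and record the masses. Practise with unenriched material, as inserts hold less. Keep samples damp to study aqueous binding, and avoid oven heating. Exchange can continue in the rotor, so measure each after the same delay.
- Bring the water-only control, treated identically, as your main comparison, plus water for shift referencing. Determine dry silica content afterwards for normalising intensities.
- Ask for short-pulse or echo spectra with identical settings and a checked recycle delay. Liquid water near 0 ppm can overlap the framework signal, and swamp it if enriched, so ask the operator to separate them by their nutation behaviour or a triple-quantum filter. Dry the portions afterwards for reliable intensities.

Book one pilot day, then three days for the series, allowing a few hours per spectrum. Losing a third of the label would more than double the scans needed. Add one to two days per sample if you need MQMAS. Beta's oxygen sites overlap heavily and shifts may be small, so 13C-labelled glucose in unenriched beta is a valuable complement and your best fallback.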